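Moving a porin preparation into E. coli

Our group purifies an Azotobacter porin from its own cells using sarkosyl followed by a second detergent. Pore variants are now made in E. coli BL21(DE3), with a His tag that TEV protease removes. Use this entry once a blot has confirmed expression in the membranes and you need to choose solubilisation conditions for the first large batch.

1. Reserve untreated total membranes, because sarkosyl can make a recombinant porin unextractable despite working in Azotobacter.
2. Extract untreated and sarkosyl-treated portions with 1% SB3-14 or 5% Elugent. Pairing them separates pretreatment effects from poor detergent choice.
3. Blot all fractions equivalently, washes included, before suspecting misfolding. Insolubility after sarkosyl cannot establish it.
4. Try cleavage in each detergent, since SB3-14 can disable TEV.
5. Scale up whichever route gives soluble, cleavable protein. The precedent is only one porin, and many others fractionate well.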